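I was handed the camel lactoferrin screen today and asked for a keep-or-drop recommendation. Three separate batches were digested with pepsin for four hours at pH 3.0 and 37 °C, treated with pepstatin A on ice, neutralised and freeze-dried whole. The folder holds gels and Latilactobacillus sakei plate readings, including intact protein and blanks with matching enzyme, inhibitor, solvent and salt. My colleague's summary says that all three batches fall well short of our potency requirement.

Before rejecting a digest, I want to know how the reaction ended. Heating to inactivate pepsin can strip much of the activity from a lactoferrin hydrolysate, since the mixture may depend on components less robust than lactoferricin. Had these batches been heated, I would ask for fresh ones stopped with NaOH at pH 8.0. But they received an inhibitor on ice and never went above digestion temperature. That source of loss is absent, so I can assess the data in the ordinary way.

First, I will check the controls. Untreated wells should grow, sterile wells should stay clear, and the matched blanks should show that the additives do not inhibit growth themselves.

Second, I will inspect the gels. I need to see that digestion worked, because any remaining lactoferrin could contribute activity of its own.

Third, I will make sure that concentrations refer to starting protein. The powders contain salt from neutralisation, so their weight would overstate the protein dose.

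Fourth, I will read each minimum inhibitory concentration as the lowest dose that meets our screen's endpoint, which is at least 50% growth inhibition. I will apply that same rule to every plate.

Fifth, I will compare each batch with the intact protein and with our requirement. I will give little weight to a single twofold dilution, but a gap of fourfold or more in all three batches is convincing. These are whole hydrolysates, so I need not look for activity lost during fractionation. Nor would stronger intact protein imply a fault, because digestion does not always help.

If those checks support the summary, I will recommend dropping this hydrolysate for use against this strain, with no new digests. I will state the digestion and broth conditions in the recommendation, and judge the intact protein separately on its own readings.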